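A slice of mature brain organoid, left floating for a few days, may never grip the coated glass on which a fresh slice attaches and sprouts. Its cut surface possibly heals over. As with much living material, the way it was kept helps decide how it performs.

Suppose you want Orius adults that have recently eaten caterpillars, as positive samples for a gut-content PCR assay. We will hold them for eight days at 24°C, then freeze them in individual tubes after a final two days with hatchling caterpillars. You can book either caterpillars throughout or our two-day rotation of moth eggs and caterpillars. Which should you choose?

Both bookings finish identically, but a shared final step does not erase the holding period. Diet matters to these bugs as time afloat does to slices, though by another mechanism. Rotated bugs will start the last interval well fed, so some negative samples could reflect uneaten prey while you blame the primers.

Book caterpillars throughout. Given eggs every other period, Orius eats only about a third as many caterpillars in the intervals, probably because reserves tide it over. Removing the eggs for two days therefore does not ensure a recent meal. Ask us to offer a counted surplus, record what remains, and confirm feeding in each bug before freezing it as a positive.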